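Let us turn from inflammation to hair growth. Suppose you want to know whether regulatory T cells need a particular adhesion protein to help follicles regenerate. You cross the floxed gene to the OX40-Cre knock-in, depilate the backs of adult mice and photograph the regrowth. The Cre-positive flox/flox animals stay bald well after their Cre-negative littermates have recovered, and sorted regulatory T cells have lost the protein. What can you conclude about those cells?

Very little so far, because this driver also recombines extensively in healthy epidermis and hair follicles. You may have removed the protein from the very structure whose growth you photographed. Treat these animals as combined T cell and keratinocyte knockouts. Their littermates lack both deletions, so that comparison cannot tell you which one matters.

The remedy is to give the blood and the skin different genotypes. Take marrow from Cre-positive flox/flox donors, and from Cre-positive donors with wild-type alleles, and put each into irradiated, congenically marked, Cre-negative hosts. Wait eight to twelve weeks, confirm chimerism, and then depilate. Irradiation can itself affect hair, so compare chimeras only with other chimeras. Also put wild-type marrow into mutant and control hosts.

If slow regrowth follows the donor, marrow-derived cells are responsible, and transferring purified T cells can narrow that down. If it follows the host, suspect the follicle.

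The evidence for this skin activity comes from reporter imaging and one floxed gene, so sort keratinocytes and measure deletion of your own allele.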